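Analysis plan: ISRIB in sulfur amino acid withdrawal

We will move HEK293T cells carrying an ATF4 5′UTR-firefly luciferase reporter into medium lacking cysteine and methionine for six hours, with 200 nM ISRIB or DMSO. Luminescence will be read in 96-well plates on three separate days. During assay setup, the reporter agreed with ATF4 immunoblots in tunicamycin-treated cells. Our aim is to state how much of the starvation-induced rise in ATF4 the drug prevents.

The primary endpoint will be endogenous ATF4 on a blot of the starved cells. Under this starvation, ISRIB can return luciferase to baseline while only partly lowering the protein, so the agreement under tunicamycin does not justify using luminescence alone.

Fed, starved and tunicamycin-treated cells will each receive vehicle or ISRIB, and both readouts will be collected at six hours. We will inspect reporter fold induction before rescaling, because starvation induces it weakly and leaves little range for seeing a residual response.

For each readout, inhibition will be (S − I)/(S − U), where S is stress alone, I is stress plus ISRIB, and U is unstressed. The two values will be reported separately and flagged as unreliable wherever S − U approaches replicate noise.

If tunicamycin induction is blocked but the starved, treated band stays above the fed level, we will report partial suppression by an active compound. The evidence for this gap comes from one cell line and dose with unmatched sampling times, so we will measure its size ourselves.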